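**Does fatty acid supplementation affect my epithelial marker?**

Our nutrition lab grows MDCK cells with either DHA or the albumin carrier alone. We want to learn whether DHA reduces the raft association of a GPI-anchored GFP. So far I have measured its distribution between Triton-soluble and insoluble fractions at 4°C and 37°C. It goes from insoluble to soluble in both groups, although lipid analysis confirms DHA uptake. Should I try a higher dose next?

**Accepted answer**

Keep the dose and change the extraction temperature first. Your cold samples may be at the assay's ceiling, where weak and strong associations both survive, and your warm samples at its floor, where neither does. An effect of DHA would show best where untreated membranes are only just holding on.

1. Locate that point using carrier-only cells and a short temperature series centered on 20°C. This value is a lightly tested guess that may not suit MDCK cells. Select the temperature where release first appears, and settle all conditions before examining DHA samples.
2. Assign both groups to 4°C, your selected temperature and 37°C, with matching cytosolic GFP cells.
3. Harvest growing cells identically, wash them, and bring them to 10⁷/mL in 150 µL of 1% Triton X-100/PBS that has reached the assigned temperature. Hold for 10 minutes in a controlled block. Small fluctuations matter most for the middle tubes.
4. Pellet at 1,000 × g for 5 minutes. Transfer the supernatant, then suspend the insoluble material in 150 µL of extraction buffer.
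5. Obtain the soluble fraction by clearing the supernatant at 17,000 × g for 10 minutes without changing its temperature.
6. Mix each fraction with 50 µL of 4× sample buffer, heat for 5 minutes at 95°C, and immunoblot 35 µL.
7. After background subtraction, express each sample as pellet signal over soluble signal. Test DHA against carrier at the selected temperature with Welch's t-test and a minimum of three biological replicates.

Cytosolic GFP in a pellet warns of incomplete lysis or carried-over liquid. Control marker that resists 37°C suggests aggregation or cytoskeletal attachment and invalidates this approach.

Greater release only at the intermediate point would show that DHA weakens association without eliminating it. The mechanism would remain open. Verify surface localization microscopically, and remember that extracts only approximate rafts in intact cells.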